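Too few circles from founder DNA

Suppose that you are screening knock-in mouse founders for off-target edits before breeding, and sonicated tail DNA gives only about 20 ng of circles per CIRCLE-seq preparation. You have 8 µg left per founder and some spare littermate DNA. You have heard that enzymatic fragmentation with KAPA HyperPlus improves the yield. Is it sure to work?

Yes, for mouse tail DNA with sonication yields this poor, the kit gives more circles per microgram. As little as about 3.5 µg provides the required 250 ng, whereas sonication can miss that amount with 25 µg.

To fix your exact input, make circles from 3.5 µg of littermate DNA, digested to average 300 bp. If you get 250 ng, proceed. Otherwise, check fragment size and ligation, then use 250 ng divided by the fraction recovered. Run the founders' remaining DNA with the kit before considering new biopsies.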